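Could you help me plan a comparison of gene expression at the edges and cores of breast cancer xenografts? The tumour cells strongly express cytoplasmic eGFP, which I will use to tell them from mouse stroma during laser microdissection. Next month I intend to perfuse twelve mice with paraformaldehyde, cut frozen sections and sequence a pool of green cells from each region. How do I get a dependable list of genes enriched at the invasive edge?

Your gene list depends most on the harvest, so hold off on the paraformaldehyde. Fixation usually lowers RNA yield and quality, and small pools have little to spare. Simply snap-freezing the tumours often leaves eGFP faint.

In mouse cortex, bright eGFP microglia stay identifiable after dehydration of unfixed, sucrose-treated tissue, and the sections have an RNA integrity number (RIN) above 8. Xenografts may behave differently, so start with one spare animal.

1. With RNase-free solutions and no fixative, perfuse 20 ml of phosphate-buffered saline (PBS), followed by 20 ml of 20% sucrose in PBS.
2. Leave the tumour overnight in 30% sucrose in PBS, ideally in the fridge.
3. Freeze it in −40 °C isopentane. Keep it at −80 °C for between one day and six months.
4. Section at 8 µm and −25 °C, holding the slides at −80 °C for two days at most.
5. Put slides directly from the freezer into 70% ethanol, then 95%, 100% and 100%, for one minute each. Follow with two five-minute xylene baths.
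6. Vacuum-dry for at least an hour.
7. Now count recognisable green cells at 20× and measure RIN from the sections. Assess edge and core separately, since poorer RNA from a necrotic core can masquerade as differential expression.

For collection, work under controlled humidity and finish within three hours of taking slides out of the vacuum. Choose bright cells, remove stray tissue from the cap and lyse as each session ends. Start with about 400 cells per region for ultra-low-input libraries. Separate human from mouse reads, and compare edge with core within each tumour.

If both pilot regions show clear cells and a RIN of around 8 or better, harvest all twelve mice this way. Try light fixation only if you cannot make out the cells.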